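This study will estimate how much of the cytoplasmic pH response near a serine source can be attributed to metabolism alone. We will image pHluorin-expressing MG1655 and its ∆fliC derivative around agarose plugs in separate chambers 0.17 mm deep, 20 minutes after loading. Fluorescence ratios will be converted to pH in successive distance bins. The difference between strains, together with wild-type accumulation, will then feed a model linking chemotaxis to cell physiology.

The bins closest to the plug will have no ∆fliC cells to measure. In this assay, non-swimmers leave an empty zone beside the gel at 20 minutes. Software can still return a ratio there, but converting it to pH would feed background fluorescence into the model as physiology.

We will therefore locate the gel boundary by focusing through the chamber and measure the empty zone in each preparation. Ratios will be calculated only from identified cells, after background subtraction. The difference, wild-type pH minus ∆fliC pH, will be computed only at distances occupied by both strains, where the mutant remains a useful metabolism control. Empty bins will be entered as missing, without extrapolation or a repulsion term.

Accumulation will be wild-type density at a serine plug divided by wild-type density at a buffer-only plug, bin by bin. A matched ∆tsr strain at serine will provide the second swimming control. Using ∆fliC density would overstate attraction.

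The metabolic contribution will be fitted and reported only over the distances that both strains occupy.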